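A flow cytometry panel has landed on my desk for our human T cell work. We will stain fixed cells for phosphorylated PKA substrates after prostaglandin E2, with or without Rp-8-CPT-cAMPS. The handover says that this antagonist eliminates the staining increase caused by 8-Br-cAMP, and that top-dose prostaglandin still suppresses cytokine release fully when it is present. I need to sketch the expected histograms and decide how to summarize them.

I should draw the prostaglandin-plus-antagonist histogram between the basal and prostaglandin histograms. The cytometer resolves individual cells, but within each cell it still adds up many substrates and PKA pools. Cytokine suppression might need only a small share of that signal. Copying its resistance into my sketch would give the staining a reserve I have no evidence for. Nor should I draw a return to baseline, since a competitor that eliminates the analog response may only partly oppose the receptor.

A positive/negative gate could miss that intermediate shift, so I will use median fluorescence on a linear scale. For each donor, I will subtract the matching unstimulated median and compute 1 − (increment with antagonist)/(increment without antagonist). I will also titrate the analog to match the prostaglandin signal before comparing their inhibition.

For cytokines, I want complete prostaglandin curves, because the top dose could conceal a rightward shift. My expectation comes from sparse evidence in another cell type, so a pilot run should establish how far the histogram moves.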